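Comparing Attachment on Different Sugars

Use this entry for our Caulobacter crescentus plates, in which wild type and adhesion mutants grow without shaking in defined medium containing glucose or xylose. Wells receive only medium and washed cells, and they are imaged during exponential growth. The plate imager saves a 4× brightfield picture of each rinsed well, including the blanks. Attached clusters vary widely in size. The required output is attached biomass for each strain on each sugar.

1. Read the culture conditions first, because they determine the analysis. After extensive phage lysis, matrix-deficient strains can form bulky aggregates that mimic biofilm and must be excluded using an infected matrix-null control. These wells hold uninfected, growing cells, so that cause is absent and standard thresholding applies.

2. Invert each picture and subtract the background measured in blanks. This prevents uneven lighting from being scored as cells.

3. Apply a light Gaussian blur and the same threshold throughout the plate. Blurring reduces pixel noise, and a shared threshold keeps the wells comparable.

4. Remove specks like those in the blanks, but keep large clusters. Discarding them would undercount the strains that attach best.

5. Inspect several outlines for each condition. This catches bubbles, scratches, and missed faint growth before they reach the results.

6. Add up the corrected intensity within each mask, since this reflects thickness as well as coverage. Report the mean and variation across independent cultures for every combination of strain and sugar.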